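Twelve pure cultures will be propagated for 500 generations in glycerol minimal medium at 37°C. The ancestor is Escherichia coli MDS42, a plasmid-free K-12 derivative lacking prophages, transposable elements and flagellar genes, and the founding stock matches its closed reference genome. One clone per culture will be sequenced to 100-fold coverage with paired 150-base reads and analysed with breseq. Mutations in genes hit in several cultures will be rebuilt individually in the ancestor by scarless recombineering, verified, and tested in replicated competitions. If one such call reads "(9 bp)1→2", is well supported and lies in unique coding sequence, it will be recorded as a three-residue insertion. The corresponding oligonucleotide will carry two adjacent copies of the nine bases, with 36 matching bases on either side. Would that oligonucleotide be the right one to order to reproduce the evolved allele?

In breseq notation, "(9 bp)1→2" means that nine bases present once in the reference occur twice in tandem in the clone. Nine bases is also a characteristic target duplication for insertion sequences such as IS1 and IS10. If an element lay between the copies, the evolved gene would probably be disrupted, and rebuilding only the duplication would test a different allele.

There is no credible source for such an element here. MDS42 lacks transposable elements, prophages and plasmids, the founding stock matches its closed genome, and the cultures are pure. Moreover, a 150-base read can span both copies and substantial sequence on each side. At 100-fold coverage in a unique region, a well-supported call rests on direct reading of the allele, leaving little room for a hidden insertion or mismapping.

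Adding nine bases preserves the reading frame. The duplication need not begin at a codon boundary to add three residues, although the codon formed at the junction could occasionally be a stop. That would be evident on writing out the residues and would not alter the DNA to be ordered. Whether the insertion helps or damages the protein, or depends on other evolved mutations, likewise affects the fitness result rather than the design.

The oligonucleotide would be 90 bases long, with eighteen central bases replacing the ancestral nine between two 36-base arms. Those arms are adequate for recombineering. Annealing leaves a nine-base loop, which mismatch repair recognises poorly, so the cell is unlikely to erase the edit by that route. The new repeat does permit slippage back to one copy, but loss of so short a duplication should be far too rare to affect a fitness assay. The planned verification will catch unedited colonies and synthesis errors.

The call can therefore be taken at face value with high confidence. The proposed oligonucleotide, carrying two adjacent copies and the sequence flanking the original single copy, reproduces the evolved allele and is the right one to order.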